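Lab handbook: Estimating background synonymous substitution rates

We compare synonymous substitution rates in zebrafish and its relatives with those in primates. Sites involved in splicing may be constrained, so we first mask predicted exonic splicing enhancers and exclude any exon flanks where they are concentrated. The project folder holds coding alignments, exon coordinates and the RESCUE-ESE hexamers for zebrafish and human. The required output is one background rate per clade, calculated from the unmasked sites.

The rates depend on the mask, so validate the hexamers before masking. Most zebrafish hexamers are C-rich and A-poor, and the list favours amino acids avoided near zebrafish exon boundaries. Using it could leave constrained flanks in the supposedly neutral sample.

1. Separate shared from species-specific hexamers. Compare each group's base composition with coding sequence and with verified enhancers, many of which are A-rich and C-poor. Splitting shows where any oddity lies.

2. Build a reference that needs no motifs. Trim internal exons to whole codons and halve them to prevent double counting. At each end, regress amino acid frequency on distance over codons 2 to 34. Divide leucine, arginine and serine into twofold and fourfold blocks, making 23 groups. A negative slope means boundary preference.

3. Find what each list favours. Count each group's codons in all hexamer frames and calculate (observed − expected) / standard deviation, using random sets drawn at genomic codon frequencies.

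4. Rank-correlate scores with slopes. This is the decisive check, since a list that captures boundary preferences should correlate negatively.

5. Correlate the slopes between species. Fish and mammals agree closely, so unusual composition combined with a positive sign in step 4 implicates the list.

6. If a list fails, repeat step 4 on the human list and the shared hexamers, then apply each passing set to both clades. Try both because the shared set is small. Record suspect motifs separately.

7. Calculate matches per hexamer window in flanks and cores, build the masks and estimate the rates. Distrust a clade difference that changes with the list.

The bias is inferred, and the replacement sets have not been validated in fish. Boundary trends also have other causes, so describe masked sites as candidate enhancers.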